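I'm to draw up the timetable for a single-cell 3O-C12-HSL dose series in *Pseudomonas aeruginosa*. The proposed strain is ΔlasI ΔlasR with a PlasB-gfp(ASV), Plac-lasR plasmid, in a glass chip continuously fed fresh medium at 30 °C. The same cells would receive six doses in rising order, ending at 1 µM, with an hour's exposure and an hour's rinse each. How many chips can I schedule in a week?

Starvation over a long run isn't an issue with continuous feeding. What I notice is that the timetable treats the sensor as a known instrument, with a short response time, a quick reset and a fixed range. A living sensor gets those properties partly from its host, so specifications borrowed from elsewhere can be badly wrong. If it's slower than my schedule, each reading will miss much of its own response and include some of the last. Low doses would look inactive, and their delayed output would be credited to higher ones.

GFP(ASV) can be that slow in *P. aeruginosa*, with a half-life of roughly six hours, a rise lasting about five, and a longer recovery. The strain might also never light up, since Plac-lasR can produce no detectable receptor activity, probably from inadequate transcription. The evidence is narrow and other labs' results vary, so the first week should go to checking.

I'll start by comparing the proposed host with ΔlasI carrying intact chromosomal lasR, giving each solvent or 1 µM for six hours. The lasR-intact strain is my default unless complementation is clear. Next I'll fit the decay of induced cells in buffer with no food or signal. Because 1 µM may be below saturation, I'll then run a log-spaced pilot from 1 nM to at least 10 µM, confirm a plateau, and cluster the final doses around the midpoint. After that I'll schedule one chip a day, with fresh uninduced cells in a separate channel for each dose, imaged for at least six hours.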